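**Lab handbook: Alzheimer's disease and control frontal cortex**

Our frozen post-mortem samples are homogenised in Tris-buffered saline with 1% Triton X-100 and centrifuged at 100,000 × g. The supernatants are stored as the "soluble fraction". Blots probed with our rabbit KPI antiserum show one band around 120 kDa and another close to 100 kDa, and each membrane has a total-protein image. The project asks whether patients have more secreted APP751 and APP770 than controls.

The Triton matters here, because detergent keeps full-length APP in the supernatant despite ultracentrifugation. Summing both bands as secreted APP would count that protein and possibly an unrelated one.

1. Co-probe pooled extract from a 7.5% gel with anti-KPI and mouse cleavage-specific anti-sAPPα in two colours, running anti-sAPPβ alongside. Anti-KPI can detect a 100 kDa band that neither recognises, possibly immature APP or APLP2. Evidence for this is thin, so check each antiserum.
2. Select the KPI band overlapping the upper sAPPα band. The lower sAPPα band comes from APP695, which lacks KPI and validates nothing.
3. Use a tight, fixed-size box ending at the dip between the bands, with background taken away from both. Log the lower band separately, because including it could mimic or mask a disease effect.
4. Decide how to treat unresolved lanes before unblinding, so diagnosis cannot influence you.
5. Normalise to total protein and report "APP-KPI immunoreactivity", because size cannot reliably separate full-length from cleaved forms.
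6. Assess secretion from each cleavage-specific antibody's upper band, since these antibodies require a cleaved end.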